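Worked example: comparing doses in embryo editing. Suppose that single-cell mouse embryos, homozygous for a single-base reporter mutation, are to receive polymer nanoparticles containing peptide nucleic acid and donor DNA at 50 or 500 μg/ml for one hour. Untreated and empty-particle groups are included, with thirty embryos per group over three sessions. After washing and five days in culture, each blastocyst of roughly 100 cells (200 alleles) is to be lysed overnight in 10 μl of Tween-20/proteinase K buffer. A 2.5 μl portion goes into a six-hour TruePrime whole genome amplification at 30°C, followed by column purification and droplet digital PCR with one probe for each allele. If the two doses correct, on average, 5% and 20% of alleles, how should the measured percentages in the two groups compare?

The high-dose group should average about 20% edited alleles and the low-dose group about 5%, a clearly resolved difference of roughly fourfold.

A quarter of each lysate contains about 50 alleles, so on average 2.5 edited copies enter the reaction at the low dose and 10 at the high dose. Could amplification from so few copies distort the comparison? Some templates will be copied more than others by chance, but the alleles differ by only one base, so neither should be consistently favoured. Both groups also undergo the same procedure. Uneven copying therefore adds scatter to individual embryos without appreciably shifting the group means.

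Sampling alone gives a standard deviation of roughly 3 to 5 percentage points per embryo, and some low-dose embryos will read zero. Even if amplification and biological variation doubled that scatter, averaging thirty embryos would leave standard errors of roughly 1 to 2 points, against a gap of 15. The untreated and empty-particle groups should read near zero, with both doses above them in the expected order.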